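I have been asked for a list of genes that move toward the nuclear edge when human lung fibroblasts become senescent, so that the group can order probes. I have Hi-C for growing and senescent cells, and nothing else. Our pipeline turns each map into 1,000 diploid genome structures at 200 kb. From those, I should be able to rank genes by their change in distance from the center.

Most people would first discard interchromosomal contacts below about 1%. That would distort my ranking, because these rare contacts are so numerous that together they position the chromosomes. Even 0.008 drops too many. I will lower the interchromosomal cutoff in stages to about 0.002, keeping contacts expected in just 1,000 × 0.002 = 2 structures. Being near the sampling limit does not make them dispensable. That value rests on idealized simulations, so I will check a few predicted positions by imaging before we order the full set.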